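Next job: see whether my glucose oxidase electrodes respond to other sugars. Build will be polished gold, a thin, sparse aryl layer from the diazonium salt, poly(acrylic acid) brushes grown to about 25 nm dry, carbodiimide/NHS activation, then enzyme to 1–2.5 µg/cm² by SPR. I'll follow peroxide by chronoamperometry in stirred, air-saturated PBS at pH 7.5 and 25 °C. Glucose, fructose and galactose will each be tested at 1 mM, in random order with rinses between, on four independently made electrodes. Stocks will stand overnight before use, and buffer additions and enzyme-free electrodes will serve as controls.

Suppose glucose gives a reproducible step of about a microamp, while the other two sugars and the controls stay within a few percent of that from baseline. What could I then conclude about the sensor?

Peroxide-based glucose sensing was largely developed on platinum carrying an enzyme membrane. It relies on a surface that detects peroxide without responding to the sugars, and on a coating that lets sugar, oxygen and peroxide through. The question is whether brush-coated gold shares those properties.

Gold can oxidise sugars directly, and a sparse aryl layer leaves some metal exposed. That reaction is strong in alkali, however, and weak at neutral pH in chloride-rich PBS. To mislead, it would have to supply much of the microamp step, whereas the enzyme-free electrodes limit it to a few percent. Gold is also a poorer peroxide catalyst than platinum, but this affects the sensitivity for all three sugars alike.

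The brush might instead create apparent selectivity by excluding some analytes, since it is strongly negative at pH 7.5. Yet these sugars are uncharged isomers of nearly identical size, and the brush swells with water. It could hardly admit glucose while restricting the others twentyfold or more. Glucose oxidase's own strong preference for β-D-glucose readily explains the result, and overnight standing brings the anomers to equilibrium. Oxygen shortage should not distort the comparison much either, given a thin enzyme layer, stirring and a glucose concentration well below the enzyme's usual Michaelis constant.

The supported conclusion is that the sensor gives a reproducible, enzyme-dependent glucose response and is selective for glucose over fructose and galactose at 1 mM under these conditions. Each of those sugars gives at most a few percent of the glucose signal, corresponding to roughly twentyfold discrimination or better. This is an upper limit on cross-response, so it does not show that the response is zero. It also does not extend to large excesses of these sugars, to alternative substrates such as 2-deoxyglucose, or to electroactive interferents such as ascorbate and urate.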